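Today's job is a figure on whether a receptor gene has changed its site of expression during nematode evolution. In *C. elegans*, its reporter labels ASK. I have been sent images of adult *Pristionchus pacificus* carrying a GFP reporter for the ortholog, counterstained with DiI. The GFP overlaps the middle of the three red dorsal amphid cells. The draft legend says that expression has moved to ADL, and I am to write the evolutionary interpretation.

Homologous neurons can gain or lose dye uptake while the overall pattern looks unchanged. In *P. pacificus*, putative ADF fills and ASI does not, so the row most likely reads ADF, ASK, ADL from the front. My green cell is probably ASK, which would mean conserved expression. Before writing, I will locate ADL by its axon, which bypasses the amphid commissure and branches on entering the nerve ring laterally. The GFP should lie one cell ahead of it, and the foremost cell should end in two cilia on a bulbous base.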